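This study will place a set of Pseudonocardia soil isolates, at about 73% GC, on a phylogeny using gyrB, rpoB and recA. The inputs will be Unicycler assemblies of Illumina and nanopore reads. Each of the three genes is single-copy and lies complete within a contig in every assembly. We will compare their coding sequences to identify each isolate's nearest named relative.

Assembly choice would need further work if we meant to claim that an isolate lacks something. Above about 70% GC, hybrids that start from short reads can leave out entire gene clusters. Because that outcome varies from lab to lab, a claim of absence calls for checking the strain against an assembly of its long reads alone.

Here, every sequence to be analysed is already assembled in full, and omissions elsewhere cannot change the alignment. In single-copy regions, the hybrid takes its bases from accurate short reads, which suits a comparison resting on individual substitutions.

We will therefore extract the three genes from each Unicycler assembly and confirm their reading frames. We will align each gene by codon with its counterparts from type strains, trim ragged ends, and concatenate the alignments. We will then infer a maximum-likelihood tree, partitioned by gene, with 1,000 bootstrap replicates, and report nearest relatives with their branch support. The existing hybrids will be used throughout, with no additional assembly.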